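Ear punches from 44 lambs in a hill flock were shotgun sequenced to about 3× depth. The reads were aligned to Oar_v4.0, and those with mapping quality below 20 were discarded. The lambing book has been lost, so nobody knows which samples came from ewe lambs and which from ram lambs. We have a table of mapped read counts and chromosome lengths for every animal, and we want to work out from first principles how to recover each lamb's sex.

Shotgun reads come from each chromosome roughly in proportion to its length and copy number, but they are counted only if they map and pass the filter. Reads per base therefore scale with sequencing effort × copy number × recovery.

Dividing X by an autosome cancels sequencing effort. For each of the 26 autosomes, calculate

rᵢ = (X reads / X length) / (autosome i reads / autosome i length).

The mean of these ratios is Rx, and its standard error is SE = SD(rᵢ)/√26.

Recovery does not cancel. If X reads are recovered at a fraction b of the autosomal rate, females give b and males roughly b/2. The human rule, which requires an interval above 0.80 for XX or below 0.60 for XY, assumes that b is near one. On Oar_v4.0, expect females nearer 0.74 and males nearer 0.42, possibly because the assembly is incomplete. An ordinary ewe lamb then meets neither condition. Since sequencing effort has already cancelled, more reads cannot rescue her.

The sexes still differ about twofold, so the boundaries should come from the data.

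1. Plot Rx for all 44 lambs and confirm that there are two modes. If there is only one, add known-sex controls, because clustering will split even a single sex.
2. Locate the groups by k-means with k = 2. Read the upper one as XX, checking that its mean is roughly double the lower.
3. Put two cutoffs in the gap, with an unassigned zone between them.
4. For this assembly and filter, begin with **XX if Rx − 1.96 × SE > 0.65** and **XY if Rx + 1.96 × SE < 0.50**. Leave the others undetermined.
5. Examine lambs outside both groups for mixed DNA or chromosomal abnormalities.

These starting values are empirical and lack independent validation, so test them on any sheep of known sex. Recalibrate if the reference or filter changes, since either can change b.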